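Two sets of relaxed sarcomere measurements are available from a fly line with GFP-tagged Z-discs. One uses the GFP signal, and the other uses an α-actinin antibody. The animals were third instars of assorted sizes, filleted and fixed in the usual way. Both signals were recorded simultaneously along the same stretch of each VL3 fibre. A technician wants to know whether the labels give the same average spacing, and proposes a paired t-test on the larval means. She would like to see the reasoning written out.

Write each reading as S = a + bL + label offset + error, where L is fibre length. Subtracting group means leaves the label difference plus b × ΔL.

When genotypes differ in size, that extra term calls for comparing one muscle within a shared length window. Here both readings come from the same fibre, so ΔL = 0. Any Tubby shortening or inactivity-related lengthening also cancels.

Labs disagree about the size trend, which she can check by plotting S against L, but cancellation holds for any b. She should run her paired test on all larvae.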